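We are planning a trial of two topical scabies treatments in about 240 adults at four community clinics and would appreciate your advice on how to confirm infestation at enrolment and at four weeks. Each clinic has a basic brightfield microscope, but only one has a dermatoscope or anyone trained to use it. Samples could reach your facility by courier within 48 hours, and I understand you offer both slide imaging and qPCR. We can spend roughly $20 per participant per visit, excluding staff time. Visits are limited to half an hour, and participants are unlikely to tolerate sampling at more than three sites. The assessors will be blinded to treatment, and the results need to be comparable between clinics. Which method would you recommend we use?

I would use mineral oil skin scrapings, read at each clinic and then imaged here for one blinded central reading. This uses equipment all four clinics have, confirms eligibility during the visit, and applies one standard throughout. Consumables cost a few dollars, but get a quote for imaging and batched shipping before fixing the budget.

Train everyone together to scrape three burrows or fresh, unscratched papules, favouring finger webs and wrists. Scan the whole coverslip at 100× total magnification, counting mites, eggs or piles of faecal pellets as confirmation (IACS 2020 level A). Have the protocol also accept cut mite parts and hatched eggshells, which may be the only evidence and are easily dismissed as debris. Supply reference images, record each separately, and report positivity with and without them. Get a second reading for doubtful scraps or pellets alone. Allow about 20 minutes. Seal the slides and ship them flat, piloting a few per clinic first.

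Scraping misses many cases, especially after treatment, so expect to screen perhaps twice your target. At four weeks, make the primary outcome blinded clinical cure, meaning no new lesions and old ones healing, supported by scraping up to three suspicious sites. Itch alone is not failure, since it can persist for weeks.

Dermoscopy would improve site selection if you can equip and train all four clinics, but using it at only one would undermine comparability. I would keep qPCR as a secondary measure, because DNA from dead mites can persist after cure. If recruitment is slow, consider a protocol that also admits IACS clinical cases, analysing confirmed cases separately.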